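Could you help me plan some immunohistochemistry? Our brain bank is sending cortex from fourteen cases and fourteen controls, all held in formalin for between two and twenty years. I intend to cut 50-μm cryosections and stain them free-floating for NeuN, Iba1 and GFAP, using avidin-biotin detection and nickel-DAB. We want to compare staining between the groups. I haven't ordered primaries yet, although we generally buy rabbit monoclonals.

Base that order on what works in similarly aged tissue, because antibody class is a poor guide. For NeuN, start with Abcam's mouse monoclonal ab104224, which can label cortex even after twenty years in fixative. Its rabbit counterpart ab177487 is fine at around one year, but expect little signal from five onward.

1. Run a pilot on your two-year and twenty-year blocks. Results vary from one laboratory to another, so let your sections decide. Try at least two antibodies for any unvalidated glial target.
2. Retrieve for 20 minutes in a boiling bath, using 10 mM citrate with 0.05% Tween 20 at pH 6.0. Cool, quench, permeabilize and block.
3. Give ab104224 18 hours at room temperature at 1:5,000, and remember to use an anti-mouse secondary.
4. Choose one development time, near ten minutes, that suits both blocks. Proceed only if both show neurons across the cortex.
5. Balance the groups for years in formalin, or model duration separately for each marker. Longer storage tends to lower NeuN, Nissl and especially Iba1, but it can raise GFAP, so an imbalance could pass for disease.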